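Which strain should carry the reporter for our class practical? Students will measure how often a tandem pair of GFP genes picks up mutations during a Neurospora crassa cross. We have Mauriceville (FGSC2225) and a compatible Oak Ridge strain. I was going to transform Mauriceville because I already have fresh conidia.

Put it in Oak Ridge, after checking that stock's rid gene and confirming in a pilot cross that its repeats get mutated. Your practical depends on repeat-induced point mutation, which happens before nuclear fusion. Mauriceville is a natural rid mutant with little activity, and a proficient partner does not rescue it, so students would probably recover intact reporters. That prediction comes from native repeats, and you can test it by trying both hosts. Calculate the class frequency only from reporters that entered the cross in a proficient parent, keeping any Mauriceville results apart.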